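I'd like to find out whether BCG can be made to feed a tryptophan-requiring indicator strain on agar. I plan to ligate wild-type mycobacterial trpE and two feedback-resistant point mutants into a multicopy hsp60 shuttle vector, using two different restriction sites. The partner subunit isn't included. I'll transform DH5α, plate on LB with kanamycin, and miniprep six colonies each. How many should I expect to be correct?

Your inserts are nearly identical as DNA, but two encode enzymes that don't stop when there is enough product, and their promoter is always on. Any cell expressing such an enzyme risks wasting a shared precursor or piling up an intermediate. Transformation then becomes a selection against the very plasmid you want.

Because hsp60 works in E. coli, DH5α faces that selection. Expect correct wild-type clones, and possibly none of either mutant. The likely reason is loss of chorismate or accumulation of anthranilate, although this is untested and experience covers few alleles. Don't assume that rich medium or leaving out the partner will save them. It would be easy to blame the ligase and lose weeks picking more colonies.

Instead, reserve most of each mutant ligation for BCG itself. Desalt it into water, electroporate, spread the entire recovery on 25 µg/mL kanamycin, and wait about three weeks. Identify candidates by PCR across a vector-insert junction, which ignores the chromosomal gene. Then digest and sequence amplicons spanning the promoter and full insert, since rescuing the plasmid into E. coli would bring the obstacle back.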